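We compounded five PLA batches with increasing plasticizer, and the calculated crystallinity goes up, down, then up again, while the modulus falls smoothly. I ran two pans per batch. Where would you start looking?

I'd start with the raw first heats and how they were integrated. Plasticizer moves cold crystallization to lower temperatures, so fixed limits can catch different amounts of it in each batch. The smooth modulus suggests your dosing was fine, but it can hide modest changes in crystallinity.

1. Compare the duplicates. If they differ by about as much as the batches do, there is no zigzag to explain yet. A few points of scatter is common when subtracting two large peaks.
2. Overlay the curves and reintegrate with a consistent baseline, subtracting both cold crystallization and any exotherm just before melting.
3. Check the spreadsheet. Divide the net enthalpy by each batch's PLA weight fraction and by one reference value throughout, commonly 93 J/g. If the net enthalpies run smoothly but the percentages don't, the fault is here.
4. Compare thermal histories. Cooling and storage time matter, especially once Tg approaches room temperature. Melt each batch for three minutes at 190 °C, cool at 10 °C/min and reheat. If the zigzag disappears, it probably came from processing or storage.
5. Look for phase separation, which shows as a Tg that stops falling or a greasy surface. It can produce a real change in trend.

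If the pattern persists, run WAXS on the batches around the dip and recompound the odd one before interpreting it. If your plasticizer is PEG, check the crystal form in those patterns too. Higher loadings can give α instead of α′ even below 100 °C, and α takes more heat per gram to melt, so those batches may need a different reference value.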